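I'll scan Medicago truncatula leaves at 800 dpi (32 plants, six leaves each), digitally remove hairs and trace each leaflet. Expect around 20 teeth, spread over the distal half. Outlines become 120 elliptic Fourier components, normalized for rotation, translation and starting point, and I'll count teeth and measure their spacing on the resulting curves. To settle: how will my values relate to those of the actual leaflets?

Tooth counts and spacing should closely match those of the actual leaflets.

Could truncating the series erase teeth? Twenty teeth over about half the perimeter repeat at roughly 40 cycles per circuit. Keeping 120 components, meaning harmonics with four coefficients each, reaches about three times that frequency. Teeth would need to be packed around three times as tightly to vanish. The sharpest tips will be slightly rounded, which barely affects their number or position.

At 800 dpi, pixels are about 32 µm, far below a tooth spacing of roughly a millimetre. The normalization leaves size intact, so distances convert directly to millimetres, and both measurements can be used as they stand.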